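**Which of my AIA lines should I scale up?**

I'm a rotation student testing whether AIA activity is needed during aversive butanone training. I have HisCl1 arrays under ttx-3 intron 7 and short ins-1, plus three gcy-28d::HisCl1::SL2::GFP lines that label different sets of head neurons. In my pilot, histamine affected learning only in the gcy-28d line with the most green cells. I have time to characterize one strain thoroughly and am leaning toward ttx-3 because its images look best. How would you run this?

Keep the broad line that loses learning, knock down its HisCl1 in AIA, and ask whether learning comes back. Choosing by specificity can hide AIA's role, probably because the neurons you leave active compensate. Here is the full procedure.

1. Score how often each neuron is GFP-positive in each line. Expression varies greatly among gcy-28d transgenes. You want dependable AIA labeling along with the additional cells.

2. Confirm the defect. Incubate food-deprived worms for 90 minutes in buffer with or without 1 mM butanone, each with or without 10 mM histamine. Wash three times, then assay on plates lacking histamine. Look for an odor-by-histamine interaction in a two-way ANOVA. The line must learn normally without the drug and remain attracted after the drug alone.

3. Do the decisive experiment. Inject sense and antisense HisCl1 plasmids at matching concentrations, using long ins-1 to spare AIA. Separately, use unc-4 to spare AVF. Repeat all four conditions alongside the parent. Restored learning on histamine implicates whichever cell you spared.

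4. Make GFP knockdowns with those promoters, because double-stranded RNA can spread. Only the intended cells should lose fluorescence. Dim cells are difficult to score, and ins-1 may reach ASI too.

5. Run your restricted drivers singly and together. If they leave learning intact while sparing AIA rescues the broad line, redundancy is likely, although weaker silencing remains possible. Disregard any combination that impairs learning without histamine.

6. Cross-check with a gcy-28d::unc-103(gf) array expressed mainly in AIA. A defect is supportive, but it could reflect prolonged silencing or unseen expression elsewhere, and it cannot tell you when activity matters.

With rescue, you can claim that a circuit containing AIA is needed during aversive butanone training. Its other members remain unknown. Test other odors separately, and don't extend the claim to appetitive learning, which can survive chronic AIA silencing.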